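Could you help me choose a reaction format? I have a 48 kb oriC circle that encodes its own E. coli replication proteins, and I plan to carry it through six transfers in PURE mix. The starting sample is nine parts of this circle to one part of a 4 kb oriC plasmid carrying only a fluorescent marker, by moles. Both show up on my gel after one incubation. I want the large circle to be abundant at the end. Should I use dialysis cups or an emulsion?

Use the emulsion. Bulk transfers can work for a short series when the input is a clean large circle. Smaller competitors then have to arise during incubation, probably through breakage and religation, and 8% dextran can suppress their appearance. Your sample, however, contains a 4 kb oriC plasmid from the outset. It needs no breakage to appear, copies faster, and uses proteins made by the large circle. Dextran has not been shown to remove such a competitor.

Compartmentalize in the ordinary way. Calculate mean occupancy as total molar DNA concentration × droplet volume in liters × Avogadro's number, and aim for about 0.1 circles per droplet. Most small plasmids will then sit alone, with no source of replication proteins. First confirm that a single large circle expresses enough to replicate at your droplet size.

After each incubation, break the emulsion, measure both species, dilute to the same occupancy, and emulsify with fresh mix. The small plasmid's share should fall. If it does not, check for droplet fusion or overloading. Sequence the large circle at the end.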